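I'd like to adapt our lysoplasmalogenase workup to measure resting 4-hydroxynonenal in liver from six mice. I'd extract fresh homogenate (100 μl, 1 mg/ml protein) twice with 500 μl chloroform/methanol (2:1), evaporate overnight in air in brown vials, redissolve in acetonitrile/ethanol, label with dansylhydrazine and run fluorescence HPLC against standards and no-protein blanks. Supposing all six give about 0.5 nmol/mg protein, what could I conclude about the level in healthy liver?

Dansylhydrazine labels whatever aldehyde is present when you add it, regardless of when it formed. Chloroform/methanol extracts membrane lipids along with the 4-hydroxynonenal, and 4-hydroxynonenal is what their linoleate and arachidonate produce when they oxidise. So the overnight step leaves its precursors spread in a thin film under air. Brown glass blocks light, but autoxidation continues in the dark.

Could that make enough to matter? You have 0.1 mg protein, so your result corresponds to 50 pmol per sample. That much liver carries very roughly 10–20 nmol of omega-6 fatty acids. Converting just 0.25–0.5% would supply your entire signal, which is plausible overnight without added antioxidant. The no-protein blanks contain no liver lipid, so they would miss it, and six mice could agree simply because their extracts oxidised alike. Some original aldehyde may also evaporate or react away, so I wouldn't even call the number an upper limit.

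You therefore couldn't conclude that healthy liver contains 0.5 nmol/mg. That would be the amount left after the workup, possibly mostly made during it.

I'd homogenise cold with BHT and EDTA, include BHT in the solvent, dry briefly under nitrogen and label immediately, or derivatise before extraction. Spike some homogenate to measure recovery, and split one sample between the two workups to see how much overnight drying changes it. Use the protected preparation to estimate resting free 4-hydroxynonenal.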